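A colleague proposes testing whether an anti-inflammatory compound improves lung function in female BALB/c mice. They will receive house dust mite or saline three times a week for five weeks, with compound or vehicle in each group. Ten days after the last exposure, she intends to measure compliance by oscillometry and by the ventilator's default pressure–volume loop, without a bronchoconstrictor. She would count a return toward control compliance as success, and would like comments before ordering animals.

The main weakness is that her measurements may leave almost no deficit for the compound to correct. Even soon after exposure, these mice have nearly normal oscillometric compliance. The default loop is a partial one, beginning in air-filled lungs, and shows only a small reduction. The large loss, about a third, appears in full-range loops that begin in degassed lungs. Turning the default loop up to 40 cmH₂O will not reproduce it. She should use full-range compliance as her primary measure of the house dust mite deficit.

She should also bring the session forward to three days after the last exposure. Her present schedule gives up about half the deficit.

On the day, she should take the oscillometry and partial loop first. These still tell her about mechanics at ordinary breathing volumes and about modest changes in curve shape. Next, with the mouse deeply anesthetized, she should degas the lungs by oxygen absorption, a terminal step. She should then raise the pressure in a ramp to 40 cmH₂O and lower it to −10 cmH₂O.

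For each maneuver, the percentage deficit is 100 × (1 − exposed mean / saline mean). She should calculate it for the vehicle groups and for the compound groups, then test whether treatment reduces it. The full-range advantage holds for detecting the effect of exposure in these mice, but it is not established for drug effects, so she should show the treatment comparison for all three maneuvers.

Finally, "improves lung function" is too broad a claim. A smaller full-range deficit would not prove that treated mice have less stiff tissue or breathe more easily. Her conclusion should say which maneuver's compliance changed.

I recommend proceeding with the earlier date, the full-range loop at the end of each session, and the aim reworded to name that outcome.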